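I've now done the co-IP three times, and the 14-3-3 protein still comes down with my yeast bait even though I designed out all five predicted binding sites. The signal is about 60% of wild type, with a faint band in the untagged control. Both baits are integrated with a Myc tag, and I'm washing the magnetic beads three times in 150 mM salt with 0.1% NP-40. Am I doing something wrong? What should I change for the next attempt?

Probably not. With only a faint control band, 60% looks like real binding, and your washes are reasonable. I'd consider these causes:

- Other phosphosites are likeliest, since 14-3-3 often binds sites that predictions miss. Split the washed beads and treat with lambda phosphatase, with or without inhibitors, for 30 minutes at 30°C, then rewash. If binding drops only without inhibitors, map the remaining sites by mass spectrometry or truncations.
- Some mutations may not have integrated, because recombination can leave wild-type sites behind, particularly far from the marker. Unless you've already done so, sequence the whole gene from the actual strain first, as that is the cheapest check. Rescreen transformants if any are missing.
- A partner could bridge the interaction, including any wild-type copy of a bait that dimerises. This can also be phosphatase sensitive, so test direct binding by far-western with purified 14-3-3, and remove any second copy.
- Background may inflate the figure. Try four washes at 300 mM salt alongside your usual condition, moving the beads to a fresh tube before elution.

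Keep phosphatase inhibitors in the lysis buffer, subtract the untagged signal and normalise to recovered Myc bait on unsaturated blots. If the 40% drop holds, your five sites may simply account for part of the binding.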